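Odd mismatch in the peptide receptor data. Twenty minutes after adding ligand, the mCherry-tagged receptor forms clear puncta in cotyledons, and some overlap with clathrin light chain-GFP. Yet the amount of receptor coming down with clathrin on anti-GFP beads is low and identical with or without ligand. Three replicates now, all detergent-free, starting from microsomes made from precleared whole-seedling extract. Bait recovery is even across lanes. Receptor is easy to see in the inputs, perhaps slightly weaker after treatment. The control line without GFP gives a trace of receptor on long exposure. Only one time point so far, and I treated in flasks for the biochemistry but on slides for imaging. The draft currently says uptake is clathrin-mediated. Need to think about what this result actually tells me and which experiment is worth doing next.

My best reading is that the pull-down may be missing the compartments I see, so it neither supports nor excludes clathrin-mediated uptake. By twenty minutes the puncta are probably endosomes. Plant vesicles shed clathrin gradually, so early endosomes can still be captured, but a hard preclear could discard these larger compartments while leaving plenty of bait. The overlap could also simply be resident clathrin at the TGN. The recovered receptor may be near background, and the weaker input could reflect degradation or loss in the preclear.

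I also haven't shown that the flask treatment works, and whole seedlings could dilute a cotyledon response. I'll check that first by imaging flask-treated seedlings at 0, 2, 5, 10 and 20 minutes.

The experiment most worth doing is to block clathrin and measure uptake. I'll use inducible AUXILIN-LIKE2 overexpression, comparing induced and uninduced seedlings with and without ligand, counting puncta blind in three experiments and confirming the block with FM4-64. A chc2 mutant is the fallback. ES9-17 is quicker if crossing would take too long, though weaker evidence alone.

I'll repeat the pull-down if my preclear was near 30,000 × g or imaging reveals a better window, using shoots, an unrelated membrane GFP control and a blot of the preclear pellet. After gentle clearing, I'll capture separately from a 30,000 × g pellet and the subsequent 100,000 × g pellet. The slower one is the better bet, though uncertain for this receptor, so I'll compare receptor per captured bait in the eluates, since inputs can look alike. For now, the draft should say that ligand induces receptor puncta that partly overlap with clathrin.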